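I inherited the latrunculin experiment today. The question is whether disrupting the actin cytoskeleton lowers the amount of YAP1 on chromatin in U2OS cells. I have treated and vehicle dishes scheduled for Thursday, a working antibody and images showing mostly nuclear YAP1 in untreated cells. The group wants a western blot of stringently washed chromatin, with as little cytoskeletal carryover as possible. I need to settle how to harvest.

I should crosslink with DSP before breaking the cells open. Washes strong enough to clear actin could also pull off YAP1, making both conditions look empty while H3 looks perfect. If I only needed nuclear versus cytoplasmic distribution, I would fractionate normally and compare with staining.

I'll rinse away medium, give each dish 30 minutes in fresh 1 mM DSP in PBS at room temperature, quench for 15 minutes in about 30 mM Tris pH 8.0 and rinse again. Then I can afford detergent lysis with 6 M guanidine. After a cold 10-minute spin at 15,000 × g, the pellet gets five PBS rinses. DTT cuts the linker, so it goes in only at the end, when I sonicate in LDS buffer and heat at 70°C for 10 minutes.

Some labs lose little YAP1 anyway, and the reason is unknown, so I need my own no-DSP controls and matched coverslips. I'll load equal cell equivalents, check that actin is depleted and test nuclease release before calling the signal chromatin-bound.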